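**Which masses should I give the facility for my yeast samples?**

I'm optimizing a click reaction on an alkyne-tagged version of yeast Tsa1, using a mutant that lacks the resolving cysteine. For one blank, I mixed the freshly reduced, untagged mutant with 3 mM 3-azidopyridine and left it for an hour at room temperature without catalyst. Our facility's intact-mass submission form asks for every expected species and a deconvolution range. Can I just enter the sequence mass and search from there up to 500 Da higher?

**Best answer**

Start the range lower, say 100 Da below the parent, and enter three species. Your blank contains a highly reactive cysteine and a millimolar heteroaryl azide. These can react within an hour with no catalyst or alkyne, releasing nitrogen and leaving a sulfenamide.

Relative to reduced Tsa1, list any surviving protein at 0 Da, the sulfenamide at +92.10 Da, and sulfur loss at −32.06 Da. The adduct shift is the average azide mass minus nitrogen, or 120.11 − 28.01. Don't expect addition of the full 120 Da, and ask the facility to distinguish sulfur loss from dehydroalanine at −34.08 Da.

Submit a vehicle-only sample and one whose thiol you blocked before adding azide. Neither should show the new peaks if the free cysteine is responsible. Also request a run with softer source settings. A drop in the −32 Da peak with a rise in adduct suggests that the adduct breaks down in the instrument.

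These assignments rest on one unusually reactive cysteine and a different azide, so your yields are unknown. A time course at 3 mM will tell you how far the reaction goes.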